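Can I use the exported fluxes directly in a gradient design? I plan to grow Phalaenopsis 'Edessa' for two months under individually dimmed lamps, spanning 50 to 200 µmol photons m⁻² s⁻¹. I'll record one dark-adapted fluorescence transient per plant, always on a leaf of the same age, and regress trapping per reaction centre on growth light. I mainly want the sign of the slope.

Those exports come from the early fluorescence rise, through equations that assume photosystem II units share no excitation. In 'Edessa', estimated sharing (connectivity) can be about half as high again at your dim end as at your bright end. Allowing for it can reverse the trapping order, so your slope could change sign.

Export fluorescence at 50, 100 and 300 µs, 2 ms and the peak (F50, F100, F300, FJ, Fm), then compute:

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

Multiply each plant's trapping by its own 1 + C. Plot that factor against light, and fit your regression to both the original and the adjusted values.

Is the adjustment sure to give the true slope? No. C measures curvature, which leaf optics or the mix of photosystem II types could also affect. Fitting twice shows whether your answer hangs on the model.

If sign and significance agree, report the trend. Otherwise, present both slopes and call the trend model-dependent.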